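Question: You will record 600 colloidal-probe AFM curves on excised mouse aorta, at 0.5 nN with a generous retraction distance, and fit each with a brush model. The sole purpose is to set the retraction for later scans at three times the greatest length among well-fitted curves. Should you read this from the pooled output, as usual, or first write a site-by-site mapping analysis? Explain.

Model answer: One structure is being imposed on all sites, and fitted values absorb whatever such a structure gets wrong. Perfusion MRI, for example, inflates grey-matter blood flow by assuming that neighbouring fluid is silent. Here, bare patches will probably be fitted as short brushes on stiff cells. A typical length would therefore require classifying curves, using covered sites only and stating coverage separately.

However, the false values matter only if they influence the quantity used. They lie at the short end, whereas the maximum comes from a covered site, and removing short entries from a list leaves its maximum unchanged. Use the pooled output, take the greatest well-fitted length, and multiply by three.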